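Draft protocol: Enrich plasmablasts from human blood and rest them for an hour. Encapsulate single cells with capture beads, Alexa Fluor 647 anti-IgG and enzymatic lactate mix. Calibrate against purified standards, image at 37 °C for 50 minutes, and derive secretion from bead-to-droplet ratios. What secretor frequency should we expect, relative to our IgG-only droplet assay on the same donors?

Comments: A second chemistry is being added around living cells, but checked only without them. Reagents that coexist in standards can behave differently once a cell contributes its own reactions, and may cost you the signal from particular cells.

Mouse splenic B cells do this with the same dye and lactate mix: a large, variable subset destroys the fluorescence, probably by oxidation. For human plasmablasts it is only a suspicion. If they behave alike, counting faded droplets as negative could understate secretor frequency, while dropping them would leave a selected population. Don't assume that the assays will agree until you have checked:

1. Divide live cells, including the most activated sample, between droplets with and without mix.
2. Record whole-droplet intensity every ten minutes, using empty neighbours as photobleaching controls.
3. Before calculating secretion, find each occupied droplet's largest percentage fall from its first frame.
4. Flag falls exceeding the median plus three standard deviations of occupied, kit-free droplets. Unaffected cells should give similar flagged fractions in both runs.
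5. Record flagged cells' IgG as unmeasurable, and use kit-free secretor frequencies if they are numerous.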